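Handbook: validating conditional knockouts

At a glance, spreading fluorescence from a zebrafish pacemaker reporter means more pacemaker tissue. Yet in embryos lacking both nr2f1a and isl1, the venous pacemaker is missing. Much of the glow comes from cells of the heart's outer covering, which also express the reporter.

Similarly, the surface markers that identify dendritic cells adequately in mouse small intestine also admit unusual macrophages in the colon, inflating the count. In both cases, a label's reputation outruns the range of cells in which it was checked.

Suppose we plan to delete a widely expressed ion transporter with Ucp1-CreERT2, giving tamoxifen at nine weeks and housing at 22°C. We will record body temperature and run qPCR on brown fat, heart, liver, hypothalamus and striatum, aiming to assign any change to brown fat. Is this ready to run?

The claim covers a whole animal, while the check covers five pieces. Any unlisted population that shares the label will have its effects credited to the intended cells. Our label is Cre activity, and its counterpart to those macrophages is a small fraction of choroid plexus cells, where this driver can recombine despite unchanged mRNA in hypothalamus, striatum and peripheral organs. The evidence is qualitative, with no physiological effect established.

Unlike the heart's covering, these cells never enter our field of view. A longer list could still omit them, so search first.

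1. Cross the exact driver to Rosa26-tdTomato, matching age, dosing and temperature. Include Cre-negative and uninduced controls.
2. Survey organs under a fluorescence stereomicroscope, then section them, keeping the choroid plexus intact.
3. Test each positive site separately for our recombined allele.
4. Name the choroid plexus when reporting specificity.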